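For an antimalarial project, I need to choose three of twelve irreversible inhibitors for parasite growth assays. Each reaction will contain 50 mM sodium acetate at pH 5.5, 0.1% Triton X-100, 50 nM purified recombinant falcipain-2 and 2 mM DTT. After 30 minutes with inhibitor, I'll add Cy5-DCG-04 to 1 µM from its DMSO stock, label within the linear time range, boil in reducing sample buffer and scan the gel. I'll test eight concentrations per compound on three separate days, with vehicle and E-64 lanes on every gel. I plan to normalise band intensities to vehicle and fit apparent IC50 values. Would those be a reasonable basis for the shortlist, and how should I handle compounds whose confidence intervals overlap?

Probe competition suits these compounds well. Falcipain-2 is a papain-family protease with the active-site cysteine that DCG-04 targets, and your acidic, reducing buffer should keep it active. Irreversible inhibitors will not be displaced by the probe, and labelling within the linear range keeps the signal proportional to the remaining enzyme. Their IC50 values depend on incubation time, but a common 30 minutes makes the comparison fair.

Inhibition by aggregates is unlikely in 0.1% Triton, and any enzyme decay during incubation is largely covered by normalising to vehicle. DTT could consume a very reactive warhead, although little of it is thiolate at pH 5.5, so I would not change the buffer.

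The more plausible risk is that your best compounds will look identical. An IC50 reflects potency only while inhibitor is in excess over enzyme, and blocking half of 50 nM falcipain-2 takes at least 25 nM inhibitor, or somewhat less if the preparation is only partly active. Over 30 minutes, compounds with inactivation constants above a few times 10⁴ M⁻¹ s⁻¹ will approach that floor. Good cysteine protease inhibitors can be much faster, so two differing tenfold could give nearly the same value, even with tight intervals. I can't tell whether yours are that potent, but the planned curves will show it, and it only affects your choice if more than three crowd the floor.

Go ahead as designed, fitting log IC50 for each day and calculating intervals across the three days. Overlap does not establish equivalence, but it matters only around third place, where you can reasonably choose on solubility, likely permeability and chemical diversity, since reaching the food vacuole may outweigh a small potency difference. If more than three compounds fall below about 50 nM, retest just those with a two-minute preincubation before choosing.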